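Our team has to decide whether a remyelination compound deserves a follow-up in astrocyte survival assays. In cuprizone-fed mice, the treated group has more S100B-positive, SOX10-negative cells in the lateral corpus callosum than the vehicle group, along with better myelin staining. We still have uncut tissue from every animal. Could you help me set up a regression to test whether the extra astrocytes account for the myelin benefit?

Many lateral callosal astrocytes carry no detectable S100B. During demyelination, up to about a third of GFAP-positive cells there may lack it, although very few do at the midline. Your compound could thus raise the count simply by turning on S100B in existing cells, and a regression would not tell the difference.

Establish the predictor first. Cut fresh sections from both arms, stain for GFAP, S100B, SOX10 and DAPI, and image the lateral position where you measured myelin. Within the SOX10-negative population, divide each marker's count by the number of cells showing at least one of the two. This gives its maximum coverage. Support for the one-third figure is thin, so rely on these measurements.

If S100B coverage is low or differs between arms, recount with a marker that covers both well, probably GFAP, assigning signal to nuclei only where it forms a soma or emerging processes. Because the compound might also alter reactivity, confirm with locally validated ALDH1L1. Fit the regression and consider survival assays if the difference persists.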